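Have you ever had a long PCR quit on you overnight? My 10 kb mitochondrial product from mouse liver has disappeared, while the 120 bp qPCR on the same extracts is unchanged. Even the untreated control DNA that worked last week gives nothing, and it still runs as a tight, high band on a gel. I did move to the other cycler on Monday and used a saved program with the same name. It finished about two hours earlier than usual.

My bet is that the saved program has a shorter extension step. That would explain the early finish and lose a 10 kb product, and your intact control argues against degraded DNA.

1. Compare Monday's run log with the original program. Two hours over 30 cycles is four minutes per cycle, so look at extension time, any per-cycle increment and cycle number. Long Taq blends typically need about 10 minutes at 65 to 68°C.
2. Correct the program and run the control on both cyclers from one master mix.
3. If only the second cycler fails, check its ramp rate and heated lid. If both fail, try fresh polymerase, dNTPs and primers.

Save the corrected program under a distinct name, and don't score the failed reactions as DNA damage.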